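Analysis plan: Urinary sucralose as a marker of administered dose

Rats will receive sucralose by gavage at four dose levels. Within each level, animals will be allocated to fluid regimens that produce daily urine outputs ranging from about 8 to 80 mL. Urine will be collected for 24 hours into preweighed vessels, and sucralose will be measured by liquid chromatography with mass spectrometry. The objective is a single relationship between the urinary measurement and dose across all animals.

Standard practice converts concentration to amount excreted, although this can add more collection error than it removes in dilution noise. That risk arises when uniformly kept animals give similar daily volumes, or when a lipophilic analyte's concentration barely responds to flow.

Here, the fluid regimens spread urine output tenfold within each dose, and the analyte is polar, so there is substantial dilution to correct. We will therefore calculate amount as concentration multiplied by 24-hour volume and regress it on dose in the conventional way.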